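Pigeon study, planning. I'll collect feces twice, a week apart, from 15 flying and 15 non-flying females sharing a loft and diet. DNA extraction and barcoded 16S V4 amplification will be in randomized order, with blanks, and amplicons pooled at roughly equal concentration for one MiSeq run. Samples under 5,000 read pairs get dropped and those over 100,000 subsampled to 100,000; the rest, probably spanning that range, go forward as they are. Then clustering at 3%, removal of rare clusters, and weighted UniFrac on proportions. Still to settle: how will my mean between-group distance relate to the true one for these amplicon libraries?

The measured mean should be very close to the true one for these libraries, with a slight upward bias from sampling noise.

Could the twentyfold range in depth distort it? Converting to proportions removes library size as a scale factor, leaving only noisier estimates in the shallow samples. Even at around 5,000 reads, a lineage at 50% has a standard error of roughly 0.7 percentage points, and one at 1% roughly 0.14 points. Weighted UniFrac is dominated by branches carrying many reads, so rare clusters that are missed or filtered contribute little. Noise inflates distances most between nearly identical communities, whereas individual birds' feces usually differ by far more than these errors.

With randomized processing and roughly equal pooling, there is also no reason for depth to track flying status, so the small inflation should affect within-group and between-group distances alike.

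I'll keep the depth rules as planned and compare between-group with within-group distances, keeping each bird's two samples together in permutations.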